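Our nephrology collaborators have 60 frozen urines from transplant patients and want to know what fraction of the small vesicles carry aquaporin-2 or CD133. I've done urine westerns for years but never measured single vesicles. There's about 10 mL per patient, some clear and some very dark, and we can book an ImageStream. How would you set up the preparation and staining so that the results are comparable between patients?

I'd stain minimally processed urine, since pelleting adds variable recovery. Thaw at 37°C, vortex, spin at 2,000 g for 10 minutes and aliquot. Measure creatinine and dipstick for blood and protein, then dilute to similar particle concentrations.

Stain 100 µL overnight at 4°C with titrated, prespun antibodies: pooled CD9/CD63 in APC as the denominator, plus aquaporin-2 or CD133 in PE. Most aquaporin-2 antibodies bind the cytoplasmic tail, so pilot mild saponin permeabilisation or find an extracellular clone.

Acquire at 60×, low speed, with fixed settings. Dark urine can autofluoresce, so give every patient an unstained control, and switch the whole cohort to SEC if background obscures positives. Include antibody-only, isotype and detergent controls, plus pooled urine daily.

Report the percentage of tetraspanin-positive vesicles and counts per mmol creatinine.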